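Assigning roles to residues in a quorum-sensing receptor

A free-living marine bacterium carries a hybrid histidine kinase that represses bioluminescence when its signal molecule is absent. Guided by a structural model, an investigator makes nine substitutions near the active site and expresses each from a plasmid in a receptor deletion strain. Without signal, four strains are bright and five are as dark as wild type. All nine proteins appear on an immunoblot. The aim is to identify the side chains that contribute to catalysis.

Darkness shows only that enough activity remains to repress the reporter. A severely impaired kinase may meet that requirement, perhaps more easily when overexpressed. Neither blotting nor replication reveals the loss, so the five dark strains require a direct autophosphorylation assay.

Purify their receptors first, with wild type and a control whose phosphoaccepting histidine is replaced by alanine. In every construct, change the receiver aspartate to alanine to prevent onward transfer. Incubate equal amounts with [γ-32P]ATP, sampling while wild-type labeling is linear. After SDS-PAGE, quantify label by autoradiography and protein by Coomassie staining. From at least three runs, fit background-subtracted label per protein against time and calculate:

Relative activity = mutant slope / wild-type slope.

Set a cutoff outside the scatter of wild-type preparations, with 0.5 as an arbitrary starting value. A dark mutant clearly below it identifies an important residue whose defect is masked in vivo. Call a residue unimportant under these conditions only when both assays are normal, and withhold judgment when the confidence interval includes the cutoff.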